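"The cells must touch" would be my hasty conclusion if labeled lipid failed to pass between two cultures separated by a fine-pored insert. Yet unfiltered, cell-free medium can carry it from one to the other. The insert may just be retaining big vesicles or droplets, though that explanation is unproven.

My other reading concerned hepatitis E antibody tests. Virus assumed to be bare can leave some cells cloaked in membrane, so sera containing good antibodies score negative until detergent removes the cloak. In both cases, I would be judging an interaction whose partners may never have met.

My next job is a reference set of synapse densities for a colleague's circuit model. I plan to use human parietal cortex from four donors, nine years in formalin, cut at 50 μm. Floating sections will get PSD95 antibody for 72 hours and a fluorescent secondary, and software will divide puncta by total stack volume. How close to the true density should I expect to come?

I am assuming that my probe gets through everything in its path, and wherever it doesn't, I will record a false zero. The antibody is my traveling lipid or serum, deep PSD95 is its destination, and cross-linked cortex lies between them. Slow diffusion and depletion are both plausible, though neither is established. With the whole volume in the denominator and mainly superficial puncta in the numerator, I expect an underestimate, and an underconnected model.

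I can't remove this barrier as one would an insert or envelope. The useful fact about long-fixed brain is that replenishing primary often rescues labeling without retrieval or clearing. I'll begin with 18–24 hours of ultraviolet light against autofluorescence, then use two 72-hour rounds of fresh primary at 1:200, shaken at 4 °C. Adjacent sections will get one round, three rounds or no primary. I'll compare depth profiles at fixed settings, and take densities from the shortest schedule that leaves no sag in the middle.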